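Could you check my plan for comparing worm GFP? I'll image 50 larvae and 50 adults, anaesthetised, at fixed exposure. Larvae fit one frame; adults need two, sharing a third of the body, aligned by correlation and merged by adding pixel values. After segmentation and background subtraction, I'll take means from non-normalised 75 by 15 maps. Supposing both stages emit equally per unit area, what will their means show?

At first sight, the means should match. Both stages emit equally per unit area, exposure is fixed, and resampling each worm to a 75 by 15 map removes the difference in size while preserving average intensity, provided each cell holds a mean pixel value.

The difficulty is the merge. Correlation will align the two adult frames, but adding their pixel values counts the shared region twice. If the true signal is 100 units per pixel, a larva reads 100 throughout, while an adult reads 100 over two-thirds of its body and 200 over the remaining third. Its mean is therefore about 133. The exact figure depends on how much of the fluorescence lies in the overlap, so a bright midbody would make the excess larger.

The later steps won't remove this. Segmentation only selects pixels, and resampling carries the doubled region into the map. Background subtraction leaves the duplicated GFP signal in place, and if you subtract a single value measured outside the overlap, an extra dose of background remains too. Only adults are stitched, so the error falls entirely on one group, and imaging 50 of each will just make the false difference look more convincing.

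Subtract the background from each frame, align them, and divide the summed image by the number of frames covering each pixel. Alternatively, use a blend whose weights sum to one, or take each overlapping pixel from just one frame. Keep the raw frames, and check that intensity along the adult body has no step at the overlap boundaries.

As planned, adults will appear roughly a third brighter than larvae, with an artificial bright band across the middle. Once the overlap is averaged, the two means should agree within sampling error.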